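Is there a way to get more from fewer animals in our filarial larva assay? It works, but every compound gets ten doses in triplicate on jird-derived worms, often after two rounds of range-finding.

Yes, and the biggest saving is to stop giving every compound a full curve.

- Screen at one concentration, say 10 µM in duplicate, and progress only the hits.
- Replace range-finding with one eight-point, fourfold series in single wells. Spread doses define a curve better than replicates do. Start near the solubility limit if your potency estimates come from culture-grown larvae, since host-reared ones can need far more drug, at least in heartworm.
- Repeat the keepers on another worm batch, which tells you more than same-day triplicates.
- Try halving the larvae per well with automated motility scoring, checking that Z′ stays around 0.5 or better.
- Remove insoluble and cytotoxic compounds first, and have plates ready so each harvest gets used.

Before switching, refit old data using one replicate and alternate doses to see whether your rankings hold. If you use microfilariae, repeated peritoneal lavage, where approved, also stretches each jird.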